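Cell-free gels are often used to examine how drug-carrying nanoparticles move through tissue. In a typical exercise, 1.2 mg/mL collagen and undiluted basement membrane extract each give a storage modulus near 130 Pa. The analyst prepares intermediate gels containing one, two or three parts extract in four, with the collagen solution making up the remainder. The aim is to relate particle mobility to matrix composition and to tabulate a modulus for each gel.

Entering 130 Pa throughout would probably overstate two moduli and credit chemistry with effects of a sparser network. Stiffness tends to persist at 25% extract, drop below both pure gels at 50–75%, and recover in pure extract. Mixing dilutes both components, and a twofold collagen dilution costs about four- to eightfold in modulus. Extract may also interrupt fibril junctions while contributing little strength.

Characterise each gel directly. With a single extract lot, polymerise at least three samples per ratio on the rheometer (37 °C, 30 minutes) and record G′ at 1 Hz and 1% strain.

Compare the readings with Gc(1−f)^a + Ge·f^b, an approximate dilution baseline. Here Gc and Ge are the pure moduli, f is the extract fraction, and the exponents are each component's log-log slope of modulus against concentration. An excess suggests reinforcement, and a shortfall suggests interference. Confocal reflection images, paired with buffer-diluted collagen, help reveal lost branching.

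Support for this pattern is limited, and sources and lots may shift it. Treat mobility in softened gels as confounded, and reformulate at fixed final collagen before measuring afresh, since those gels may stiffen.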